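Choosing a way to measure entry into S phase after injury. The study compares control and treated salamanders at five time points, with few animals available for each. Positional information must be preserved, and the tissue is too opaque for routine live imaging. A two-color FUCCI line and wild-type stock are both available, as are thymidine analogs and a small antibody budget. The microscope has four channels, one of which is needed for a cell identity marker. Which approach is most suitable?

Use a short EdU pulse in wild-type animals and analyze fixed sections. This directly detects DNA synthesis, preserves position and needs little antibody. FUCCI takes two channels, loses its main advantage without live imaging, and reports S phase only indirectly.

1. Inject about 10 µg of EdU per gram of body weight intraperitoneally, and harvest three hours later. Keep pulse length, temperature and animal size consistent, and check the labeling in one spare animal first.
2. Fix overnight in 4% PFA at 4°C, cryoprotect in 30% sucrose and cut serial sections at 10 to 16 µm.
3. Use three channels for DAPI, EdU and the identity marker. Put EdU in far red to limit autofluorescence. Run the click reaction before immunostaining, and if the marker is a fluorescent protein, detect it with an antibody because copper can quench it.
4. Score the EdU-positive fraction of marker-positive cells, blind to treatment, in bins of distance from the injury. Count several spaced sections per animal, but treat the animal as the replicate.

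Aim for at least three or four animals per group at each time point. If you cannot reach that, fewer time points are better than poor replication. Uninjured tissue well away from the wound gives a useful internal reference, although injury can have systemic effects.

A single pulse measures how many cells are in S phase, so a longer S phase can resemble increased entry. If that distinction is central, give EdU followed about three hours later by BrdU, and harvest an hour afterwards. Cells with BrdU alone entered S after the second injection or once EdU had cleared, so this works only if you establish how long EdU remains available. It uses your fourth channel and needs an antibody that does not recognize EdU, such as clone MoBU-1.

If entry is rare, repeated EdU doses will capture more cells. Choose FUCCI instead if you mainly need to know whether treatment holds cells in G1. In axolotl FUCCI, double-positive nuclei can be at G2/M as well as G1/S. This may not hold for every line, so check yours before counting them as entering S: EdU labeling that spans G2 plus M, but ends before labeled daughters reach G1/S, should mark only the G2/M group.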